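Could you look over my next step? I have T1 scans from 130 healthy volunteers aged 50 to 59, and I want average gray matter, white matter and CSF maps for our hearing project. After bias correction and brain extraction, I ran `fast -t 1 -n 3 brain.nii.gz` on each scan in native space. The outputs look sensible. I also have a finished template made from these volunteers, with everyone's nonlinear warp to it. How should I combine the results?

Most people would warp the partial volume maps to the template and average them, and here that is the right thing to do.

That approach goes wrong when FAST has been given standard MNI priors, even just for initialization. Every segmentation can then lean the same way, apparently toward too much white matter and too little gray, and the average retains some of that error. Your command has no `-a` option, so FAST started from each image's own intensities. There is no MNI prior bias to inherit, and your volunteers already form a single decade band.

Look through the maps once for recurring mistakes, such as dark white matter lesions labeled as gray. Apply each volunteer's final warp to their three partial volume maps, then take the voxelwise mean of each tissue separately. Those are your three maps.

If you later use them to guide FAST, supply them with `-A`, give the template-to-participant transform with `-a`, and add `-P` so that they also inform the final classification.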